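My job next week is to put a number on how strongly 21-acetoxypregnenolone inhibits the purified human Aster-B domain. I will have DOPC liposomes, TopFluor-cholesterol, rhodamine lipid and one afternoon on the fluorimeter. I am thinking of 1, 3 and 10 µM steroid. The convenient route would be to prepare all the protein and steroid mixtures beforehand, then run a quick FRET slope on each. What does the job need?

I have to give up those advance mixtures. Aster-B premixed with this steroid hangs back and then accelerates steeply, with a longer lag at higher doses. My quick slopes would capture the lag and credit the compound with too much lasting inhibition. Probably the steroid fills the protein in buffer and later drains into the bilayers, but changing the order nearly removes the lag regardless.

So I will combine donors and acceptors at 8 µM lipid each, with 0.5% of each fluorescent label in the donors. The steroid gets two minutes with them, and then I add protein to 125 nM. I also need vehicle and protein-free runs at equal solvent.

I will read every ten seconds for at least ten minutes, normalize to the signal before protein, and look at each entire curve. Without a lag, inhibition is 1 − v(steroid)/v(vehicle), using initial slopes less their protein-free slopes. Any leftover lag gets reported separately from the steepest slope. I should expect incomplete inhibition even at 10 µM. I will schedule full-length runs, each started with protein.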